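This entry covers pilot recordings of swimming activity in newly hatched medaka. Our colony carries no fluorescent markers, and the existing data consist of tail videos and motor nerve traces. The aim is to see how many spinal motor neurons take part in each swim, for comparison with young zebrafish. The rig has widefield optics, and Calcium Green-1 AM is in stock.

1. Mix 50 µg of dye with 20 µL of Pluronic F-127:DMSO (1:4), then dilute 1:50 in Ringer's. Pluronic helps disperse the dye.
2. Anesthetize, starting from the zebrafish dose of 0.02% tricaine, and skin the midbody bilaterally. **Leave all muscle in place.** Motor axons are the likely entry route, and digging toward the cord could sever them and expose interneurons.
3. Soak for **one full hour** in the dark, because shorter loading may leave cell bodies faint. Wash well.
4. Immobilize with 0.1 mM α-bungarotoxin and clear the anesthetic, which suppresses swimming activity.
5. Capture about 20 frames per second with a nerve recording, so that background-corrected ΔF/F can be matched to swims.
6. Validate before comparing species. In larval zebrafish, this labels most local motor neurons and few sensory cells, but support is limited, relies on Rhod-2, and may not extend to medaka. Obtain medaka with GFP motor neurons, load Rhod-2 AM identically, and score overlap in both directions. Ventral position and swim-locked signals alone cannot prove identity.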